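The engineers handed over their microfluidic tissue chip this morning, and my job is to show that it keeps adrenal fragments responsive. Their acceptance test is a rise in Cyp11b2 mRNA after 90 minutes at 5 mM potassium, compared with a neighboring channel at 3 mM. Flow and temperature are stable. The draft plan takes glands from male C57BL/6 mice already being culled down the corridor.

With those donors I could reject a perfectly good chip. Male fragments are unlikely to show any induction at these settings, whereas female fragments should roughly double the transcript. I'll book about six eight-week-old females and split each animal's glands between the two channels. They'll get potassium-deficient food overnight, since that is part of the working method, although its benefit is unproven. Acceptance will depend on the female fold changes alone. The case against males isn't settled, so spare channels can test them, with their values kept out of that average.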